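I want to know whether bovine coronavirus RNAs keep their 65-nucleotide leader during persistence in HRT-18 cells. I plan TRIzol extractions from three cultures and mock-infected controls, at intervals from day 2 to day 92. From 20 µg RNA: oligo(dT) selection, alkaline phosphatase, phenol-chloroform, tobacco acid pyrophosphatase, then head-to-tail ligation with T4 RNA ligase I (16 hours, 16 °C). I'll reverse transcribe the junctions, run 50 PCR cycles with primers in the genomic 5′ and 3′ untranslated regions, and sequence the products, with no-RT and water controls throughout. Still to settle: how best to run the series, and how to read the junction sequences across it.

The order of the enzyme treatments determines which ends can be read. T4 RNA ligase I needs a 5′ phosphate, and a broken genome that had one could be ligated and mistaken for a leaderless RNA. Here, though, alkaline phosphatase first removes exposed phosphates, and only after it has been extracted away does the pyrophosphatase uncover a phosphate on capped ends. Later breakage by hydrolysis or common contaminating RNases leaves a 5′ hydroxyl, which cannot ligate either.

Fifty cycles could pick up an occasional fragment that escaped dephosphorylation, but it would compete with capped RNA for the same primers. Such fragments should form a minor background, including at day 2, when leader-bearing genomes are plentiful. Breakdown is therefore an unlikely explanation for a substantial leaderless population that emerges with time in three cultures, and the method suits the question.

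I'll store the RNA at −80 °C and process it in batches that mix early and late samples, each with its mock, no-RT and water controls. Keeping PCR setup apart from amplified products will limit carryover. The 5′ primer should sit well downstream of the leader and point towards the cap, with the 3′ primer pointing towards the tail, so that both forms amplify. I'll sequence a similar number of clones or reads from every sample.

Each junction should read through the 3′ untranslated region and poly(A) tail into the RNA's first nucleotide. If the full 65-nucleotide leader follows the tail, it has been retained. If the tail joins directly to sequence downstream of the leader, that RNA lacks it. I'll record the start positions for each culture and day, treating proportions as approximate after so much amplification. Leader-bearing junctions throughout would indicate retention, while recurring leaderless junctions that become more common after day 2 would indicate that leaderless genomic RNAs arise during persistence.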